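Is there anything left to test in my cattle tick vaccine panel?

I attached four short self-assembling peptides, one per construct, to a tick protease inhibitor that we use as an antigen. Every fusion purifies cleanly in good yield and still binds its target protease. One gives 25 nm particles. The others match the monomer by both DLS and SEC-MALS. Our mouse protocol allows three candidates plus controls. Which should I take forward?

Advancing only the particle could throw away your best immunogen. A fusion that looks monomeric on both instruments can still raise much higher titers than the plain antigen. Both measurements describe the protein in buffer, so their agreement does not settle what happens in tissue.

All four remain candidates. To choose three, immobilize the protease on an SPR chip and inject equimolar fusion or plain antigen. Follow dissociation for fifteen minutes, about six times each, and plot the natural log of the fraction of signal remaining against time. A slope that is shallower beyond replicate scatter counts in a fusion's favor. With spare mice, also compare equally labeled fusion and plain antigen in opposite footpads, imaging the draining nodes for at least 72 hours, since early rankings can reverse.

Neither hint is an established predictor, so exclude nothing for lacking them. Choose varied peptides with a record of assembling, then immunize against a matching unfused control at equal dose and adjuvant. Let neutralization, antigen titers and anti-scaffold titers decide.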